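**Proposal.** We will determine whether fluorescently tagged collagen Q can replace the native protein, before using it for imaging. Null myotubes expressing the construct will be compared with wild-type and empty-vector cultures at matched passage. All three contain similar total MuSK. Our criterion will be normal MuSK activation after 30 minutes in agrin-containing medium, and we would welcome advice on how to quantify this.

**Review.** The criterion concerns a subset of molecules, those exposed to the medium, whereas an extract reports on all of them. Aggregate measures tend towards "no effect" when their constituents are inert or pull against each other. In worm lifespan work, for example, a diet's early survival benefit can vanish in a test that also counts the later period, when the curves converge or cross.

Here, equal total MuSK doesn't ensure equal surface MuSK. Collagen Q loss can reduce the surface pool while raising phosphorylation per surface receptor, leaving whole-cell phospho/total nearly normal. By that measure even the empty vector might pass, and an inactive construct would be approved for imaging.

I recommend three sets of dishes per line: vehicle, agrin, and an unstimulated set for surface biotinylation. From the first two, obtain vehicle-subtracted phosphotyrosine per precipitated MuSK (R). From the third, obtain streptavidin-captured MuSK per transferrin receptor (S), and total MuSK in the input (T). Normalise to wild type and calculate R/S for each replicate, or R × T/S if totals drift. Report R, S and the corrected value. A functional construct should bring both of the last two back towards wild type.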